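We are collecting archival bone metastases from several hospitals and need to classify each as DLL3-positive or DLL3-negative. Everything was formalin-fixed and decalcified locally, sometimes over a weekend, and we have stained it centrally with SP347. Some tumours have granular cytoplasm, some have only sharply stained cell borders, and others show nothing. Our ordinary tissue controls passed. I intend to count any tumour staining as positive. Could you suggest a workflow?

First obtain each block's decalcifier composition and exposure time, and withhold membranous-only cases that had prolonged strong acid. A day or two in formic/hydrochloric acid can create membranous SP347 staining in negative cells while weakening real expression, so counting everything risks false positives.

1. Record cytoplasm and membrane separately. Genuine staining is typically granular and cytoplasmic.

2. Label withheld cases "indeterminate, possible decalcification artefact". Do not call them negative, because true signal may be lost. Treat blank strong-acid blocks cautiously too.

3. Resolve them on undecalcified or validated, gently decalcified tumour, ideally from the same lesion. Restaining cannot help, and your ordinary controls cannot reveal the damage.

4. Run replicate negative, low and higher expressers through each hospital's actual process, alongside material given only 24 hours in neutral buffered formalin.

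5. Have two readers calculate H-scores (percent weak + 2 × percent moderate + 3 × percent strong). Accept a process only if negatives stay negative, low expressers remain detectable, localisation holds and shifts resemble replicate and reader variation.

The evidence is limited to cell lines and does not cover short exposures or EDTA, so validate those too.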